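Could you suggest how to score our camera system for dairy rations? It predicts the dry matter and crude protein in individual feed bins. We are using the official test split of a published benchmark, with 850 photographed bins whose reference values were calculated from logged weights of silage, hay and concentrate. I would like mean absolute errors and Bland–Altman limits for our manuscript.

Audit the references first, official though they are. A few grossly inflated feed weights can raise mean absolute error and widen the limits severalfold. Without consulting predictions, look for impossible bin loads, compare every ingredient with its normal allowance, and check the sums. Examine photographs of suspect bins. Repair weights only on independent evidence, then recalculate their nutrients. Retain real large rations, drop irreparable records from the corrected copy, and log everything. Report the same predictions against published labels for comparability and corrected labels for accuracy, stating how many bins were altered or dropped.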